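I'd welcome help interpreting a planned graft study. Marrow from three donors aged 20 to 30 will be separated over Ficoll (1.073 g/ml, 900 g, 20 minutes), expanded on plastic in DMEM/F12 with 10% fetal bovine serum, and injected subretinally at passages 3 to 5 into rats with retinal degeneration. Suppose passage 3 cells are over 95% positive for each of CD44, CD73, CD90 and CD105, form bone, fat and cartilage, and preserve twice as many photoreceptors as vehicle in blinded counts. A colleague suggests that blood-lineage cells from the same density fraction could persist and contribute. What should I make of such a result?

I'll follow the blood-lineage cells from the marrow onwards. The Ficoll interface certainly contains them: lymphocytes, monocytes and haematopoietic progenitors greatly outnumber stromal cells at that stage. On plastic, though, most never attach and leave with the medium changes. Monocytes do attach and can become macrophages, so they are the plausible survivors. In this medium, without added haematopoietic growth factors, they divide little, and many stay stuck to the flask during trypsinisation. Meanwhile, the stromal cells multiply at each passage. Persistent macrophages are a familiar nuisance in mouse marrow cultures, but human cultures usually lose nearly all of them by passage 3.

Then I ask what the staining leaves room for. CD44 tells me little because leukocytes carry it, and macrophages can express CD105. However, they generally lack CD90, so over 95% positivity for both CD90 and CD73 limits them to a few percent at most, and probably much less. Passages 4 and 5 should dilute them further. Forming bone, fat and cartilage supports the stromal identity, although it doesn't measure purity.

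Could that remnant double photoreceptor survival? It would have to be far more potent per cell than the stromal majority, or expand greatly after injection, and nothing here suggests either. A CD45, CD14 and CD34 stain on the injected batches would cheaply put a number on it and complete the usual characterisation, but I would expect very few positive cells.

I would read the result as photoreceptor preservation by a marrow mesenchymal stromal cell preparation, with a meaningful blood-lineage contribution unlikely. The vehicle comparison supports a benefit beyond that of the injection itself, while leaving open how the cells protect and whether vision improves.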